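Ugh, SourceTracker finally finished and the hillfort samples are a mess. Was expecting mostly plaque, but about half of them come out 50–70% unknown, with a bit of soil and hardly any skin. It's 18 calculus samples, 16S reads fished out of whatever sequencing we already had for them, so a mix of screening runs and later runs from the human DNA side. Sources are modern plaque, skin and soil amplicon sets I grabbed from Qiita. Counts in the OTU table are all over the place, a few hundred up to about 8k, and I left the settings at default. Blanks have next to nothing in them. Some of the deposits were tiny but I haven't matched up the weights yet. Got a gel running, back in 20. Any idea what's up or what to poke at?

My best bet is that the unknown is mostly a mismatch between your samples and sources, and the calculus may be fine. Modern plaque amplicons are an imperfect match for ancient shotgun reads, and the mix of run types and depths could explain why only half look bad.

When the gel's done, put unknown fraction, run type, assigned count and deposit weight in one sheet and see what tracks with what. Then I'd work through these:

1. Check run type first. If the later runs were whole-genome human captures, they can get OTUs for only about half as many of their 16S hits, so compare assignment rates as well as counts. That could explain some shallow samples, but phylum proportions tend to hold, so don't assume it explains the unknown. Effects at the OTU level are uncertain, and a library sequenced both ways, compared at equal assigned depth, is the ideal test. If the later runs are worse, use the screening data where possible, after trimming, deduplicating and removing human and other eukaryotic reads consistently.

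2. Look at the taxa in the high-unknown samples. Methanobrevibacter, Desulfobulbus and oral Anaerolineaceae suggest mature calculus that plaque represents poorly, so add published calculus as a source. Environmental taxa suggest your soil is a poor match, so add site sediment or bone. Also confirm that sources and sinks share the same reference and OTU IDs, and try collapsing to genus.

3. See whether the bad ones are simply the shallow ones. Default rarefaction is 1,000 reads, and a few hundred gives shaky estimates. Subsample your best samples to 300 several times. If they stay plaque-like, depth isn't the main cause. Either way, flag anything under 1,000.

4. If the tiny deposits are worst and carry environmental taxa, poor preservation becomes more likely. Your near-empty blanks argue against lab contamination, but say nothing about burial. Check damage patterns on a couple of abundant oral species before dropping samples.

If it's still murky, profile all the nonhuman reads with Kraken2 or MALT, run shotgun sources through the same pipeline, and assess preservation with cuperdec. That uses far more of the data you already have. I wouldn't tune the priors just to shrink the unknown.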